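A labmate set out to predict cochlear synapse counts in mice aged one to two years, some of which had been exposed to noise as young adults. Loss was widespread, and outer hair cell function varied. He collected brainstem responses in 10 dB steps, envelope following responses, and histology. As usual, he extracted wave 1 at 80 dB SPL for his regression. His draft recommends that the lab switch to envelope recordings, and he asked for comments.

Before recommending a switch, pull out your 60 dB SPL traces. In ears like these, that amplitude tracks synapse number more closely than either the 80 dB value or a growth slope, uneven hair cell function notwithstanding. It generally rivals the best envelope measure, so your chosen level may explain your preference. Confirm that the weakest responses are readable, refit count = b0 + b1 × amplitude, and compare all candidates on the same withheld mice. Support for 60 is still narrow, so let that check decide.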